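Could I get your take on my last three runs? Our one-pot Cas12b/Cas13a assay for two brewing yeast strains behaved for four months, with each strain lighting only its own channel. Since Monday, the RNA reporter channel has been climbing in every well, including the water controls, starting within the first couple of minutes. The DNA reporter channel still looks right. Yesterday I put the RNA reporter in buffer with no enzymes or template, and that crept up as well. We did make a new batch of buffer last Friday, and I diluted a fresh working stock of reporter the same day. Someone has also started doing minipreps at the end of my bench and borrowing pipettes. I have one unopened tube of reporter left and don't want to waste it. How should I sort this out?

This looks like RNase contamination, most likely RNase A from the miniprep resuspension buffer, carried on the borrowed pipettes. The run without enzymes or template rules out Cas13a and amplicon carryover as the explanation, and the normal DNA channel fits. Friday's buffer is my first suspect, followed by the working reporter stock, then the pipettes or water contaminating each setup.

Keep the last tube sealed for now. At another bench, with pipettes that have never done minipreps, filter tips and unopened nuclease-free water, test your working reporter in Friday's buffer, in buffer made from untouched ingredients, and in water alone. If any parent stock or older dilution remains, run it in the same three. Read duplicates for 30 minutes at your usual settings, adding RNase A to a spare well last, away from your stocks, to show what full cleavage looks like.

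If only Friday's buffer climbs, replace it and the water and stocks used to make it. If the working reporter climbs everywhere or starts high, discard it, along with the parent if that does the same. If everything stays low and flat, suspect your usual pipettes, water or plastics. Should all your old reporter be bad, you'll need the new tube to check the clean buffer.

Either way, move the minipreps and reserve a set of pipettes for this assay. Clean the bench, racks and pipette shafts with an RNase remover, then rinse, since ethanol and autoclaving won't reliably eliminate RNase A. Murine RNase inhibitor at about 1 U/µL is useful insurance, but it won't rescue dirty reagents and fails above roughly 50 °C.

Open the last tube in the clean area, split it into single-use aliquots, and order a spare. Then run water and each strain alone. If background returns only in the full mix, replace the guide and enzyme aliquots handled since Friday. Repeat any samples tested since Monday.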